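Dear student,

A polymer chemist would assume that base-driven breakdown slows tenfold for each pH unit dropped, as it does for simple esters. Yet poly(dimethylaminoethyl acrylate) gains far less protection from mild acid, probably because its crowded amino groups create their own local conditions.

Likewise, a microbiologist accustomed to broth takes clear agar around a swimming Bradyrhizobium colony to be nearly empty. It can teem with living cells, possibly because thin, hazy agar conceals them. Both people expect an unfamiliar material to obey a familiar one's numbers.

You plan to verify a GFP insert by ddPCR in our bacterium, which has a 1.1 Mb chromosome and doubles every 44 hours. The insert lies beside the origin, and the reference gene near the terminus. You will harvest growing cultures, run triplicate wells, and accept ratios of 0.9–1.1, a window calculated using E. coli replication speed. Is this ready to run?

Not quite, because your window also rests on another system's rate, and will make your cells seem more like that system than they are. E. coli is your simple ester, or your broth. At its speed, chromosome copying would take minutes, and hardly any cells would hold extra origin DNA. If your bacterium copies slowly, many will, and you would discard good clones.

A 44-hour doubling time does not make this bias negligible. One origin-proximal copy can read 1.3–1.7 against the terminus, probably through replication. Duplex your insert with a single-copy gene within 10 kb, outside the homology arms and absent from the vector. In replicate wild-type cultures at the same growth stage, measure the native insertion site against both references. The distant one reveals the positional bias, and the nearby one sets your acceptance window, provisionally 1.0–1.2.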